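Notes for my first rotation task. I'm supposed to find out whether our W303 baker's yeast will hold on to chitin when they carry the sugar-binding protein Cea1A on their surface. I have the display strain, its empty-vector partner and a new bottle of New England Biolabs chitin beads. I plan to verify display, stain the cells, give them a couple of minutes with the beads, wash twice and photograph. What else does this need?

It needs chitinase. In short assays, Cea1A-displaying baker's yeast show no specific adhesion to these beads as sold, yet attach efficiently after partial digestion. Straight from the bottle, I'd get a false negative.

There are no settled digestion conditions, so I'll start with mixed *Trichoderma viride* endo- and exochitinases at 0.1–1 mg/mL, pH 6 and 25 °C, for 15, 60 and 240 minutes. After rinsing away released sugars, I'll test both strains on digested and untreated beads, counting attached cells per bead and ignoring mere clumps. My answer will come from the digested beads.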